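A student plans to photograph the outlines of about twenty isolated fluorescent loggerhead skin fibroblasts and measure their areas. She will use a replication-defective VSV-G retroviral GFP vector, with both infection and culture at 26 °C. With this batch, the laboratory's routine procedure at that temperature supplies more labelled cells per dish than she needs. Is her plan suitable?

**When does cool infection hold a project back?** It does so when too few cells are labelled. Loggerhead fibroblasts transduce inefficiently at 26 °C, and 12–20 hours at 37 °C lifts delivery to around a third.

**Does she face that shortage?** No. One ordinary dish already covers her photographs, so heating would risk stressing the cells for extra labelling she cannot use.

**What should she do?** She should follow her plan, infecting at biosafety level 2 and keeping the cells at 26 °C from start to finish.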